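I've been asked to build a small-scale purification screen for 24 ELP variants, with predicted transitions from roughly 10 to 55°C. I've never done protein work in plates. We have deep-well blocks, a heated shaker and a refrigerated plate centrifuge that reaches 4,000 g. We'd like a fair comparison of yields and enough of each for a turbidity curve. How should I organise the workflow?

I'd grow in 24-well blocks and purify by two rounds of salt-triggered inverse transition cycling, which avoids needing a different temperature for each variant. Rehearse first with a low, middle and high transition variant.

1. Grow three colonies per variant, one per block, with shuffled positions. Use 4 ml of autoinduction TB under breathable seals for about 24 hours at 30°C. Record OD600 and save whole-cell samples.
2. Pellet, freeze and thaw, then resuspend in 0.5 ml of 20 mM Tris, pH 8, with 1 mg/ml lysozyme, nuclease and 2 mM magnesium chloride. Freeze and thaw twice more, avoiding detergents, which shift transitions.
3. Transfer to conical-bottom 96-well blocks, chill on ice for an hour, and spin at 4,000 g for 30 minutes at 4°C. Check the blocks' speed rating first.
4. Move the supernatants to a fresh block, add an equal volume of 5 M NaCl, and shake at 37°C for 15 minutes. Spin for 30 minutes at your centrifuge's warmest setting.
5. Drain well, since pellets may be invisible, redissolve in 200 µl of ice-cold buffer, and spin cold. Repeat the cycle on the supernatant.
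6. Desalt into cold PBS with a desalting plate, because leftover salt lowers transitions.
7. Check purity by SDS-PAGE and quantify by A280 with each variant's extinction coefficient. Without tryptophan or tyrosine, use A205 in a compatible buffer, as Bradford is unreliable for ELPs.

Expect very roughly 0.1 to 1 mg per well. A 100 µl curve at 0.5 mg/ml needs only 50 µg, so pool replicates only for poor producers. Match concentrations, and use a Peltier spectrophotometer at 350 nm for variants that cloud below ambient.

Report yield per culture volume and per OD, and run the discarded fractions on gels to distinguish poor expression from poor recovery. If high-transition variants stay in the warm supernatant, try about 1 M ammonium sulfate. If low-transition variants stay with the debris, re-extract with more cold buffer. These variants may also begin aggregating near 4°C, so long cold spins can understate their yield. The effect may be small at 4,000 g, so compare a few spin times for step 5 in your rehearsal and use the shortest that clears contaminants for all variants.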